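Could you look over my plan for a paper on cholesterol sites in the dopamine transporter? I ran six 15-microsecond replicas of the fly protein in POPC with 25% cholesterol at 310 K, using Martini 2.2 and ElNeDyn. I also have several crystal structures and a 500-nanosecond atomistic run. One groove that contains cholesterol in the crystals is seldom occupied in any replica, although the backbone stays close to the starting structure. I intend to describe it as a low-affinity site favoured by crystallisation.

Hold that conclusion until you have seen where the groove's side chains point. In this family and force field, a tyrosine that should pack against the core can rotate into the membrane and considerably change cholesterol binding. ElNeDyn's backbone springs do not prevent this, and six replicas can all do it. Here is how I would proceed.

First, pick out the aromatics and other bulky residues around all your candidate sites, adding any sites seen in related transporters. Map a crystal structure to beads and measure a distance x from each side chain's tip to a core backbone bead.

Second, plot those distances for your six replicas and your mapped atomistic run. You are looking for a residue that stays inward in the crystals and atomistically, but moves out and remains among lipids in Martini. Only such residues deserve a restraint.

Third, sort your existing frames. Your occupancy is the mixture p = f·p_native + (1 − f)·p_flipped, where f is the share of frames with the native orientation. When f is small, your number mostly describes a distorted groove. Rerun if the states bind differently or you have too little native sampling to know.

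Fourth, apply V = ½k(x − x₀)² to the internal distance, so the transporter remains free to tilt and drift. Set x₀ to the crystal value and try k ≈ RT/σ². An atomistic standard deviation σ of 0.06 nm would give about 700 kJ/mol/nm². Do not adjust k to make cholesterol appear. Judge it by the orientation it produces.

Fifth, launch from the inward conformation and leave the restraint active from equilibration to the last production frame.

Last, confirm the distribution of x, make sure faraway sites have hardly shifted, and show occupancies from both setups. If nothing flipped, or the repaired groove remains mostly empty, weak binding becomes a defensible reading.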